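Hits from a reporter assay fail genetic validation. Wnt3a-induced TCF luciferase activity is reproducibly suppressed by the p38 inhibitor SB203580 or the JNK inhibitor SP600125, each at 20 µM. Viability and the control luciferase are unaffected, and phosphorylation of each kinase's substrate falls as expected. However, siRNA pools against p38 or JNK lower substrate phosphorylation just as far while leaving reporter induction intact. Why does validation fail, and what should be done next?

The drugs are probably suppressing Wnt signalling through other targets, since equally effective knockdown leaves the reporter intact. The leading suspect is casein kinase 1 delta/epsilon, which Wnt signalling needs and both compounds can inhibit at 20 µM.

Titrate both from 0.1 to 20 µM, comparing reporter activity with substrate phosphorylation. Alongside, test the more selective VX-745 for p38 and JNK-IN-8, each around 1 µM, with 1 µM PF-670462 as a CK1 control. Blot for the Wnt-induced Dishevelled mobility shift and beta-catenin accumulation, which CK1 inhibition should reduce.

Also add the original drugs to knockdown cells. If they still suppress the reporter while the selective p38 and JNK inhibitors don't, drop both kinases as hits. If the selective inhibitors do suppress it, check for isoforms your siRNAs missed.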